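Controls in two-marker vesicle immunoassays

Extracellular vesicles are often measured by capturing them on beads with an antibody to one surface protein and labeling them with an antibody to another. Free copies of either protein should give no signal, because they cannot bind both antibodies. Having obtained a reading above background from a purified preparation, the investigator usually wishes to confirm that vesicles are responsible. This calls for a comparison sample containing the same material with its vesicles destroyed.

The customary choice is a detergent such as Tween-20, but lysis does not necessarily separate the two proteins. Membrane remnants carrying both still complete the sandwich, and they probably outnumber the vesicles they came from. As Tween-20 approaches 15%, the reading may therefore double or nearly triple.

A better-supported negative control is about 20 minutes of sonication alone. Take two matched, detergent-free samples, sonicate one while keeping it cool, and measure both at the same input with a blank. Subtract the blank from each reading, then divide the sonicated value by the untreated value. A successful control gives a ratio close to zero.

Instruments vary, so on first use compare 0, 5, 10, 20 and 30 minutes and keep the earliest point on the low plateau. Single-protein assays, where available, help exclude antigen damage as the reason for the decline.

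These expectations rest on little data and should be verified for each marker pair and vesicle source. They do not predict the behavior of stronger detergents such as Triton X-100.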